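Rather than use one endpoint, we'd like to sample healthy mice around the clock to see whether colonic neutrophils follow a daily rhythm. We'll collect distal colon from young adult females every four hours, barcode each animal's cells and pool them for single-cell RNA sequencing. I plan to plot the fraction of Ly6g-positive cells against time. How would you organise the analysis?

Change what you count. Healthy distal colonocytes carry abundant Ly6g RNA, a pattern known in young adult female BALB/c mice and one to allow for whatever your strain. Your curve could therefore track epithelial recovery from each dissociation.

After assigning barcodes, cluster all time points together. Call neutrophils by Csf3r and Cxcr2, and classify clusters expressing Epcam, Krt8 and Krt18 as epithelium regardless of Ly6g. Expect few neutrophils in healthy tissue. Fit your daily rhythm to the fraction of each mouse's cells in the Csf3r/Cxcr2 cluster.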